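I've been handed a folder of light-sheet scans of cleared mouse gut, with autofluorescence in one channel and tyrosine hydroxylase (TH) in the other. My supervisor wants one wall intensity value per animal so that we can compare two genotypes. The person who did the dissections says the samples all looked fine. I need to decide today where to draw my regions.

My first thought was to outline the same stretch in every scan, but looking fine proves little. The outer muscle can come away and carry the myenteric plexus with it, leaving submucosa that passes for the outside of the gut. I could barely see that in a micrograph, and I might blame the lost signal on genotype.

So I'll have the files coded, render both channels as 3D surfaces, and turn each segment around looking for ledges where the muscle stops. Suspicious spots get checked in slices. I'll keep only stretches with complete myenteric and submucosal plexuses, even if that costs me whole samples. Dim wall stays if its layers are there.

I also need TH switched on while trimming, or I'll overlook bright mesenteric bundles pressed against the wall. I'll follow those in from outside and cut them away, then drop mucosa and lumen. My value is summed original TH inside the mask divided by its volume.

I don't know how large either error is, so I'll also measure untrimmed and compare how much each genotype loses.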